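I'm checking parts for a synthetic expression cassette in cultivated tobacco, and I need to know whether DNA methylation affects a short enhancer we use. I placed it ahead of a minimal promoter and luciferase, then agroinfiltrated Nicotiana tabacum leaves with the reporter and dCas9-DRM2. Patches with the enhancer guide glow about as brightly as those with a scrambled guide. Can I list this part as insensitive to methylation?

Not yet. The leaf may have methylated your enhancer already, leaving DRM2 little to add. Try removing methylation with dCas9 fused to the human TET1 catalytic domain, testing central and terminal guides separately. Within each leaf, divide the targeting/scrambled signal ratio for active TET1 by that for catalytically dead TET1. Values consistently below one mean methylation supports activity, and values above one mean it represses. Evidence for host methylation here is indirect and comes from N. benthamiana, so bisulfite sequence your reporter with both guides. Unchanged light is inconclusive unless methylation changed.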